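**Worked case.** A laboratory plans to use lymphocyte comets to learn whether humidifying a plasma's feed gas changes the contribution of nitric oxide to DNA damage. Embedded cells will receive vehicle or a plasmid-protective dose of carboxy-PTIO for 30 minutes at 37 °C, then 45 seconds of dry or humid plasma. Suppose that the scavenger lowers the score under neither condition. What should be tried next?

**Solution.** Every cell that meets the intervention also meets the insult, so their effects cannot be separated. In such a design, an intervention that does nothing can look the same as one that removes some damage and contributes its own. Here, the tempting explanations are poor uptake, depletion or an irrelevant target. The first two invite a larger dose, which could worsen any toxicity, and the third could discard a correct hypothesis.

A scavenger that preserves naked DNA can damage cellular DNA. With carboxy-PTIO alone, lymphocyte scores can reach about 60% and stay there after plasma. The cause is unresolved, and findings across laboratories, cells and assays are mixed, so it must be checked locally.

The next experiment should therefore omit the plasma. Compare scavenger, solvent, buffer and a positive control, keeping the concentration, embedding, time and temperature as planned. If the scavenger exceeds buffer beyond replicate variation, do not subtract the excess, since a flat, toxic response would then appear fully protective. Reduce the dose or incubation and verify that plasmid remains protected, or choose another scavenger. Repeat with both gases at zero and several exposure times. Investigate uptake, depletion or an uninvolved target only if the scavenger curve follows the vehicle from zero onward.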